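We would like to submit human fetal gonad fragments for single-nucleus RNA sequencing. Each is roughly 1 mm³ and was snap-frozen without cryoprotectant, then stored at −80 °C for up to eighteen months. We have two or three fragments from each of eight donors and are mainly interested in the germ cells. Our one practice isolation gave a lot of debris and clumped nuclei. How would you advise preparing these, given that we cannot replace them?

I'd use a gentle, small-volume detergent isolation, and touch no more study fragments until it works on similarly sized, snap-frozen fetal mouse gonads. Debris and clumping usually reflect overlysis or rough handling, which releases sticky DNA. Your storage conditions are fine for nuclei.

Keep fragments on dry ice until they enter 200 to 300 µL of ice-cold Tris, salt and magnesium buffer containing 0.025 to 0.05% NP-40 and 1 U/µL RNase inhibitor. Give five to ten gentle pestle strokes and lyse for three to five minutes. Dilute in PBS with 1 to 2% BSA and RNase inhibitor, pass through a small 30 to 40 µm strainer, and spin once at 500 g for five minutes in a cold swinging bucket. Use BSA-coated tubes and count with a fluorescent nuclear stain, looking for smooth, single nuclei.

Pool one fragment each from four donors per preparation, which reduces losses and leaves a reserve. You can separate donors by genotype, provided consent allows and you keep DNA to identify them. Balance age and sex across pools.

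If debris persists, sort on DAPI with generous gates, since germ cell nuclei can be larger and replicating or meiotic ones reach 4C. Avoid density gradients at this input. Sequence one pool and check DAZL, DDX4 and POU5F1 for germ cell recovery before committing the rest.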